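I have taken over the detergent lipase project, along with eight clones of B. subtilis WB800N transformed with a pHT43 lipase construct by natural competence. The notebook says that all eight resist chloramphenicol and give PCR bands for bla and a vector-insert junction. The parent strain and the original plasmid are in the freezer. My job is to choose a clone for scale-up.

These colonies arose from cells taking up linear single strands, and rebuilding a plasmid that way usually requires a rare multimer. Homology offers another route to resistance. WB800 and its descendant WB800N have a pBR322-derived plasmid sitting at ispA, with bla, the ColE1 origin, much of tetA, and cat. In my strain neo breaks cat, but the flanking sequence is still available for recombination.

So the bla bands tell me nothing, since the parent should give one too. The junction bands show that the cassette is present, but it could be chromosomal. I do not know how often that happens, so I need to see the plasmid itself.

I will restreak all eight and the parent, treat cells with lysozyme (1 mg/mL, 30 minutes, 37 °C), and miniprep. Uncut and digested samples will go beside the freezer plasmid. A clone qualifies only if it shows free plasmid and every predicted fragment while the parent shows neither. If there is too little DNA, I can recover plasmids in E. coli and digest several, although rare excised circles make that weaker evidence.

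If the project allows a host change, I would rather use KO7, which lacks these remnants.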